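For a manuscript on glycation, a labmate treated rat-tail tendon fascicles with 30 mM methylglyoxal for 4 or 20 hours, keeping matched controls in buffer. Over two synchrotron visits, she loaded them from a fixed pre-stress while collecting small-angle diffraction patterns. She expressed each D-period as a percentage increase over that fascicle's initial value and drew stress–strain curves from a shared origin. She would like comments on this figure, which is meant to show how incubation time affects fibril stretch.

The shared origin conceals something the reader needs, which is the period at which each group began. Methylglyoxal can reduce that period, D₀, by a nanometre or two, and longer incubation tends to reduce it more. Untreated fibrils gain only a little over 2 nm before yielding. An apparent rise in extensibility with time could thus arise even if every group yielded at an identical period.

**Show D₀ first.** Add a panel of starting periods and weigh the shifts against control extension to yield. The effect is documented only thinly, at unphysiological doses, so let these fascicles decide. Negligible shifts would justify the present figure.

**If D₀ moved, change the horizontal axis.** Plot each stress curve against absolute D. Simply subtracting D₀ would still force the curves to start together, and normalising to the control baseline would assign negative strains to taut, treated fibrils.

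**Compare one endpoint.** Use D at tissue yield, defined by a 0.2% strain offset. Examine those frames, because beyond yield the peaks widen and treated samples may separate into loaded and relaxing populations. Describe any doublet with two Gaussians.

**Account for the extension.** For each duration, calculate treated-minus-control differences and write Δextension = ΔD_yield − ΔD₀. Attach confidence intervals to all three, with percentage strain beside them. The manuscript may say that fibrils reach a longer period only if ΔD_yield is convincingly positive.

**Give stiffness in MPa/nm.** Assuming the matrix carries almost nothing, divide tissue stress by a fibril area fraction of about 0.74. Find the steepest slope of the smoothed curve against D. Converting to modulus multiplies this by D₀ and reintroduces a small baseline dependence.

**Finish with the checks.** Treat batch as a factor, since it can alter stresses considerably. Recover the endpoints from the original fractional strains using D = D₀(1 + strain). If they coincide across groups, the extra strain recovers the shortening, although molecular strains could still differ.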